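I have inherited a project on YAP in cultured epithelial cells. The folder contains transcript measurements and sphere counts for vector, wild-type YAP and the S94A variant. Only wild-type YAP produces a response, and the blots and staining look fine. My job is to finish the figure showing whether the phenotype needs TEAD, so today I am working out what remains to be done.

The conventional move would be to call S94A TEAD-deficient and declare the figure finished, but that assumes the damaged surface serves one partner. It also supports association with SRF. A response can vanish with this mutant yet grow when TEAD is removed, so I could get the answer backwards.

What I really need is wild-type YAP in cells short of TEAD. I'll find out which paralogs are expressed, silence them together, and run vector and YAP in both knockdown and control backgrounds. CYR61 and ANKRD1 must go down before I interpret anything. CTGF won't do, since SRF feeds into it too.

Then I'll compute (YAP − vector with TEAD shRNA)/(YAP − vector with control shRNA), keeping the raw values alongside. If healthy cells give roughly zero, TEAD looks necessary, and I'll confirm with shRNA-resistant TEAD. If they give about one or higher, I'll deplete SRF next, remembering that leftover TEAD could still contribute. I shouldn't assume SRF is the answer, because support for that mechanism is thin and confined to basal-type mammary cells.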